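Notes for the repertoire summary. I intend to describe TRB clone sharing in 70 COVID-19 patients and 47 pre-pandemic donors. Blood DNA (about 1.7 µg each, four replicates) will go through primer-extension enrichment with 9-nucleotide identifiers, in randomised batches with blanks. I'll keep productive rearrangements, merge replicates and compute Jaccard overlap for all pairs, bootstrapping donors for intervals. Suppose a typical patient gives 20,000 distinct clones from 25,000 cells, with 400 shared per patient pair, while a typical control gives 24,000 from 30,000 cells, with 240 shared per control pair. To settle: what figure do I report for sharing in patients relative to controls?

Let's put the two overlaps side by side. Patients give 400/39,600, or 1.01%, and controls give 240/47,760, or 0.50%.

Could cell yield explain that? With sparse sampling, shared clones grow roughly with the product of the two repertoire sizes, so Jaccard overlap rises roughly in proportion to depth. Patients would need about twice the controls' depth, yet they have a sixth fewer cells. If we thin controls to 25,000 cells, we expect roughly 20,000 clones with 170 shared, or 0.42%. Depth therefore slightly understates the contrast. Both groups also give 0.8 clones per cell, so neither looks closer to saturation.

Could we run out of identifiers? Nine nucleotides give about 262,000, against roughly 6,000 to 7,500 recovered cells per replicate. Collisions matter mainly within the same rearrangement, where they affect its count without erasing its presence, so Jaccard overlap is essentially untouched.

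We report about twofold higher sharing in patients, with Jaccard overlap of 1.0% versus 0.5% and the donor-bootstrap interval. We can add that matching depth would raise the ratio modestly, to roughly 2.4.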